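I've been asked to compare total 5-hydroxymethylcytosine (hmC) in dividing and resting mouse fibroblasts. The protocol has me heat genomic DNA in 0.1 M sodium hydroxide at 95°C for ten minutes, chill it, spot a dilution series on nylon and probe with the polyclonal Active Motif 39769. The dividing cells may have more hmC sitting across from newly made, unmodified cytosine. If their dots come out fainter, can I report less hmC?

Would the antibody overlook those newly replicated sites? On short duplexes it barely binds hmC opposite unmodified C, although it binds hmC opposite methylcytosine or hmC. But that requires a partner strand, and my DNA goes through hot alkali before it reaches the membrane. It will be fully denatured, so the former partner cannot affect the signal and there is nothing to correct.

I'll run the blot as written, normalise to DNA loading and compare dots within the linear range. If the dividing cells are consistently fainter, I'll report less hmC.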